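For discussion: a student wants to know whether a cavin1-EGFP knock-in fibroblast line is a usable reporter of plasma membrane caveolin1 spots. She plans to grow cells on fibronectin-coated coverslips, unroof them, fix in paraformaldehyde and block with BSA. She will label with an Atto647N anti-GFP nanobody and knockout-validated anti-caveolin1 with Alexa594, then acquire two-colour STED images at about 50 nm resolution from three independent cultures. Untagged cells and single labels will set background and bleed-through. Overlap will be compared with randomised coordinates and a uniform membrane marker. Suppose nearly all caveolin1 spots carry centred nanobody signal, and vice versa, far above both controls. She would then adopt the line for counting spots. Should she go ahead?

The first thing to compare is the size of the objects with the resolution. A caveola is roughly 60 to 80 nm across, and primary and secondary antibodies add perhaps 10 to 20 nm. At 50 nm resolution, we expect cavin1 and caveolin1 on the same caveola to appear as nearly concentric spots. Tight rosettes may merge, but that affects both channels, and she wants to count spots rather than individual caveolae.

Could crowding produce the agreement by chance? At a rough density of one to five spots per square micrometre, a 50 nm matching radius covers about 1 to 4% of the membrane. Even tenfold local crowding would not give nearly complete, centred matching in both directions. The randomised coordinates test this, while the uniform marker addresses folds and uneven membrane recovery.

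Next we can ask whether the label runs short. Each caveola carries roughly 50 cavin1 molecules. If only half were tagged and half of those bound nanobody, we would still have about a dozen labelled molecules per spot, so few would be missed. Unroofing removes the cytosolic pool that might obscure them. It could also strip cavin or flatten caveolae, but substantial cavin loss would leave caveolin1 spots without partners, which is not what she sees.

False signal is the remaining candidate. Atto647N can stick to membranes, but untagged cells would reveal that. Single labels cover bleed-through, and knockout validation supports the antibody's specificity. Tag-driven aggregates would appear as cavin1 spots lacking caveolin1, and the reciprocal match argues against those too.

She should go ahead as planned. Given that result, I am fairly confident that the risk of materially miscounting plasma membrane caveolin1 spots is low under these preparation and imaging conditions.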